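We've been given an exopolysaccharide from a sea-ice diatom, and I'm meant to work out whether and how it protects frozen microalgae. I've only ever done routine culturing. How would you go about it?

I'd first establish whether it protects cells, then look for the mechanism. Ask how it was purified, since residual salt or protein could explain any activity, and dialyze it if necessary.

Choose an alga you grow reliably and harvest in late exponential phase. Test 0, 0.1, 1 and 5 mg/mL polysaccharide, each with and without 5% DMSO (methanol suits Chlamydomonas better), because polymers often help only alongside a penetrating protectant. Include unfrozen controls for toxicity and xanthan or alginate for generic polymer effects, using three independent cultures.

Cool 1 mL vials at about 1 °C per minute to −80 °C in an isopropanol container, then transfer to liquid nitrogen if available. Thaw at 35 °C until the ice just disappears, dilute tenfold, wash, and rest overnight in dim light. Measure survival by fluorescein diacetate staining and colony counts or dilution regrowth. Trust regrowth most, since dead cells can stay green. Run a pilot to find conditions giving 20 to 50% survival, leaving room for improvement.

If it helps, add it only after thawing to see whether it simply aids recovery. Then ask a lab with a cold stage to test ice recrystallization inhibition in saline, ice shaping and nucleation. A polymer may inhibit recrystallization only when cells are present, though whether this happens with algae is uncertain. To check, also test washed algae in saline with and without it, at the cell density you freeze, looking for smaller crystals than with cells alone.

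Activity lost after protease treatment suggests an accompanying ice-binding protein, which sea-ice diatoms do secrete. Protection without ice activity, even with cells present, points toward membrane or osmotic effects.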